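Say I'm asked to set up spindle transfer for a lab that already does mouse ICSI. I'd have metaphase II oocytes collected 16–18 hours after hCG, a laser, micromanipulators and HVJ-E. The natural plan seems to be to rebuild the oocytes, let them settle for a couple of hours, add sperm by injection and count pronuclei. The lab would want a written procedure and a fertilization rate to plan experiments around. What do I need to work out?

Fertilization rates in reconstructed mouse oocytes depend on the order of the manipulations. With reconstruction and recovery first, meiosis restarts in some oocytes before there is any sperm inside, and the normal fertilization rate ends up some 20 points below that for injection first. If I measured only my natural plan, I could accept that loss as the price of spindle transfer.

My draft should therefore begin with ICSI into the untouched recipient, followed without a pause by cytochalasin B, spindle removal and fusion of the donor karyoplast. Done that way, the rate stays close to that of ICSI by itself.

The outcome does vary by lab, which means trying it on our bench. Across several sessions I'll give oocytes of the same age one order, the other, or just ICSI. For each group I'll note survival, then divide zygotes with two pronuclei and a second polar body by the number surviving all their manipulations.

Should both orders fall below the control, I'll look at oocyte age, my handling and cytochalasin removal. Should both match it, my original plan can stand. Should injection first come out ahead consistently, I'll write it up as our procedure.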